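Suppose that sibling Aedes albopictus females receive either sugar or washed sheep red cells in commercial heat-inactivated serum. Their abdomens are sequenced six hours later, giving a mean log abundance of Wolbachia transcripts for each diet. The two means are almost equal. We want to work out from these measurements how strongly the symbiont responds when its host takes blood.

The usual subtraction, fed minus sugar, mixes two effects. Let S be the sugar baseline, B the response to intact blood and T the change caused by heating serum. The fed mean is H = S + B + T, so H − S = B + T. Because heating disables blood components, T can cancel B.

Separating them requires an unheated mean, U = S + B. Split one serum, heat half at 56°C for 30 minutes, and feed both with identical red cells alongside sugar. Then B = U − S and T = H − U. Evidence on T is limited, so estimate both with confidence intervals.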